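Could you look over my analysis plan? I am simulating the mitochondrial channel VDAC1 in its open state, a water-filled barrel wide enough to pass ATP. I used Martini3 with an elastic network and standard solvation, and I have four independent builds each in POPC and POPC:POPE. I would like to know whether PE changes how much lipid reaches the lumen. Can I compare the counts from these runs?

Yes, those runs suit the question. The deciding fact is that open VDAC1 has a wide aqueous lumen. Extra hydration controls matter for hydrophobic cavities that dry out in atomistic simulations yet stay wet in a coarse-grained model. There, retained water can alter both lipid entry and the apparent effect of the membrane, so one adds a water-excluded condition. Your barrel should contain water, and standard solvation already represents that.

Align the trajectories on the barrel and define one lumen volume for both membranes, taking care that it excludes lipids touching the outer wall. Discard the initial period during which counts are still drifting. Then count headgroup beads, tail beads and distinct lipid molecules, keeping the water count as a routine check of the builds.

Average within each replica and calculate the uncertainty from the four replica means, because neighbouring frames are correlated. Report the difference between membranes with its confidence interval as a result for the open state. If entries are rare, give the number of separate events too.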